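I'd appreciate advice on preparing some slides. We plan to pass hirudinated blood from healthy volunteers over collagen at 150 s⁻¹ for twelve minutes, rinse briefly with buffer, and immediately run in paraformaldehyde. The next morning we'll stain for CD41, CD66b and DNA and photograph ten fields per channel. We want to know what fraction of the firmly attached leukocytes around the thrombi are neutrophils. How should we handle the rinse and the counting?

Live neutrophils around thrombi change how they crawl when their blood flow is taken away. In hirudinated human blood over collagen, stopping flow or washing out at 200 s⁻¹ slows them and removes their upstream preference, which matters when you are measuring movement. Your cells will be fixed immediately and scored for identity, so an ordinary rinse is the right preparation.

Have the buffer and fixative ready before you start, and change fluids without admitting bubbles. Rinse gently until the free red cells have cleared, using the same rate and duration for every channel. Fix straight away, wash out the fixative, then block and stain as usual. Include single-stain and negative controls to set your thresholds.

Choose the ten field positions in advance, away from the inlet and side walls. Outline thrombi using CD41, count nucleated cells within a preset distance of them, and divide the CD66b-positive count by that total. Check nuclear shape too, since eosinophils also carry CD66b. Report one fraction per donor, and go ahead with your rinse and fixation.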